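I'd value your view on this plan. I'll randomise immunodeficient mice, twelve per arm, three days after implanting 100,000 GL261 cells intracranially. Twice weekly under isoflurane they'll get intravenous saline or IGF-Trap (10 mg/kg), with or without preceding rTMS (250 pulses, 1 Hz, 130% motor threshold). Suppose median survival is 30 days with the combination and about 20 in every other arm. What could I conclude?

The four arms separate the effects of IGF-Trap, rTMS and their combination, with implantation, injections and isoflurane common to all. The question is whether anything else is peculiar to the combination.

One candidate is anaesthetic duration. Stimulated mice may stay under longer, and isoflurane can itself affect blood–brain barrier permeability. This would not fully cancel through the rTMS-only arm, because extra leakage might matter only when drug is present. However, 250 pulses at 1 Hz take just over four minutes, and the drug-only mice also receive isoflurane yet gain nothing. Those few extra minutes would have to turn an ineffective treatment into one that extends survival by half, which is unlikely. Matching anaesthetic time with a sham coil would close the gap cheaply.

Another is that saline does not control for giving a large Fc-containing protein, which might act nonspecifically once inside the brain. A ten-day gain against an aggressive glioma from protein load or Fc effects alone is improbable, particularly in immunodeficient mice. It would also alter only the explanation for the benefit.

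The supported conclusion, provided the full survival curves bear out the medians, is that rTMS followed by IGF-Trap prolongs median survival by about ten days, or 50%, in this model, while neither shows an evident benefit alone at this dose and schedule. That pattern indicates a positive interaction and is consistent with rTMS improving delivery of a drug that otherwise enters the brain poorly. Survival alone cannot distinguish better delivery from sensitisation of the tumour, so that claim would need IGF-Trap measured in tumour tissue with and without stimulation. The finding applies to early treatment of GL261 tumours in immunodeficient hosts.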